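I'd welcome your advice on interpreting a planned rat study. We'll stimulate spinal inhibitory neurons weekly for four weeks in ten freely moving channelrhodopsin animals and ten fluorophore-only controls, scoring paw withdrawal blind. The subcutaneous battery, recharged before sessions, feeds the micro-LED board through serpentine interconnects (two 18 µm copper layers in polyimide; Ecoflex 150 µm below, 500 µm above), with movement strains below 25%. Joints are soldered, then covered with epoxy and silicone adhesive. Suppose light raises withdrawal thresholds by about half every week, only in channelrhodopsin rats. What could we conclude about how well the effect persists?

A mistaken claim of persistence would have to arise from something that fluorophore-only rats cannot reveal, such as changing light output. Interconnect fatigue is one candidate. However, serpentines in soft silicone accommodate stretch by bending, leaving the copper with a small fraction of the applied strain, and the joints are reinforced. Cracking would also cause weaker or intermittent responses. It could mimic stability only if biological sensitivity rose to compensate, which is unlikely across four sessions.

A ceiling could also conceal decline, either because thresholds reach the test cutoff or because illumination saturates recruitment. The first would matter only if many lit readings sat at the cutoff, which the raw scores will show. The second would limit claims about unchanged light sensitivity, but the chosen setting would still have remained effective.

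Provided that unlit baselines are comparable, the supported conclusion is that stimulating these neurons produces a repeatable, opsin-dependent rise in withdrawal threshold of about 50%, with no evident loss over four weekly sessions. The implant evidently remained functional for that period. How long each effect outlasts the light, and whether daily or continuous stimulation causes tolerance, are separate questions.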